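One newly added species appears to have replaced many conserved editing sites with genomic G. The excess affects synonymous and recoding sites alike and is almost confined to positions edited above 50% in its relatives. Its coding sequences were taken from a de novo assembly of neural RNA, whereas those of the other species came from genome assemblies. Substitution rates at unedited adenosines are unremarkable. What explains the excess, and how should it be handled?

The excess is almost certainly edited RNA being read as genomic sequence. Inosine is sequenced as G, and a de novo assembler generally reports the majority base, so a genomic A edited above 50% in neural tissue becomes a G in the contig. That explains the threshold, the equal effect on synonymous and recoding sites, and the normal rate at unedited adenosines.

I would handle it as follows:

1. Map the original RNA reads back to the assembly, which is the quickest check. A mixture of A and G at the affected positions supports editing. However, heterozygosity can also give a mixture, and pure G could reflect nearly complete editing.
2. Check DNA, ideally from the same individual. Use existing genomic reads if available, or Sanger sequence genomic PCR products covering 10 to 20 affected sites. Design primers within exons, using the relatives' gene models to locate introns. An A in DNA with G in RNA confirms the artifact.
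3. To retain the species in the substitution analysis, obtain about 20 to 30 times genomic coverage and correct the coding sequences. You do not need a genome assembly, as local alignment of DNA reads to the transcripts will genotype most sites. Accept a replacement only where DNA supports G, with about ten or more uniquely mapped reads.
4. If DNA is unavailable, exclude this species from estimates of editing site replacement. Treat all known editing positions as missing, whether they show A or G, because masking only the Gs or reverting them to A would bias the rate downward.
5. Rerun the ancestral reconstruction and substitution counts, since false Gs can distort neighboring branches too.

A few replacements may prove real, but none should be reported from this assembly alone. Also check whether any outgroup sequences came from transcriptomes, because the same artifact there would make editing appear to restore an ancestral G.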